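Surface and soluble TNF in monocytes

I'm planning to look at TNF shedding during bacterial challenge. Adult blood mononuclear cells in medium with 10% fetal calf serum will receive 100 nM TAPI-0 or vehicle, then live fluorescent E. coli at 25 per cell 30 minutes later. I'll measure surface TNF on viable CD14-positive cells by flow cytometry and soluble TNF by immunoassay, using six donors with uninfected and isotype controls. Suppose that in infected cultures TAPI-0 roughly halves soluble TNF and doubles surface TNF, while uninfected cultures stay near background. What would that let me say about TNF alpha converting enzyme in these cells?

If this ended in a wrong conclusion despite clean controls, where would I look? Reduced TNF production or cell loss could lower soluble TNF, but neither would readily double surface TNF on viable monocytes. The opposite movements point to cleavage.

I'd next consider that TAPI-0 also inhibits TNF receptor shedding, so retained receptors might capture soluble TNF and mimic uncleaved precursor. An isotype control wouldn't reveal that. Roughly, though, 100,000 monocytes with a few thousand receptors each offer a few hundred million sites, whereas a nanogram of TNF contains about ten billion trimers. Even with receptor turnover, capture is unlikely to halve the nanogram quantities expected. It could add some surface staining, but wouldn't explain the whole pattern.

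The remaining blind spot is the enzyme's identity. TAPI-0 inhibits other metalloproteinases as well as TNF alpha converting enzyme (ADAM17), and these controls can't distinguish them. For that to mislead me, another protease would have to do much of the cutting. That is unlikely, because ADAM17 is the established dominant TNF sheddase in stimulated monocytes, and partial inhibition at 100 nM is reasonable.

I would say that TNF release during E. coli challenge depends substantially on TAPI-0-sensitive metalloproteinase cleavage, most likely by ADAM17, with inhibition retaining TNF on the monocyte surface. I wouldn't infer that the enzyme accounts for only half of release, since inhibition is probably incomplete, or that infection increases its activity, since uninfected cells supply little substrate. A selective ADAM17-blocking antibody would make the attribution definitive.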